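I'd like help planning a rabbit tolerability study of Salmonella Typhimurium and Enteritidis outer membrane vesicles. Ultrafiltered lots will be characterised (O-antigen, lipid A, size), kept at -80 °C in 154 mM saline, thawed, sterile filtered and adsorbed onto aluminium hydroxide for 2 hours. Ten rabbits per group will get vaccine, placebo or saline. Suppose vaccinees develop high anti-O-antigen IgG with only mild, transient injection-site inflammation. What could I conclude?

Let's trace the material from characterised lot to rabbit, since there is a freeze, a thaw and a filter in between. Could we be injecting something different from what we measured? Freezing concentrates the salt and can fuse or aggregate membranes, and large aggregates would then stay on the filter. To mislead us about tolerability, though, that would have to remove a substantial part of the dose. These small, LPS-rich vesicles generally withstand a single thaw from -80 °C well, and freezing leaves O-antigen and lipid A chemically intact. We also add the aluminium hydroxide afterwards, so the freeze-sensitive component is never frozen. High IgG supports delivery of an effective dose, and checking size and O-antigen content after filtration would document the amount.

Next, could a quiet injection site hide a systemic endotoxin response? Rabbits are very sensitive to LPS, and adsorption tends to limit its systemic spread, so reassuring results are plausible. We would still record temperature over the first hours and next day, along with weight and acute-phase markers, before claiming systemic tolerability.

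So we could conclude that this formulation, as prepared and at the dose, route and schedule tested, is immunogenic and locally well tolerated in rabbits. Assuming the placebo is aluminium hydroxide alone, comparing it with saline shows the adjuvant's share of the inflammation, and comparing it with vaccine shows what the vesicles add. With IgG measured against each serovar's O-antigen, that supports further development, while protection, rare reactions and human tolerability remain separate questions.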